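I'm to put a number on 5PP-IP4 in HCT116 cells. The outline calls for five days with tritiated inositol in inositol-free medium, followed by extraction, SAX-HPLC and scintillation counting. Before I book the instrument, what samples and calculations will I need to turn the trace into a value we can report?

The counts arise as cells build labeled inositol into many compounds, and the counter adds together any that leave the column together. My peak could therefore hold more than 5PP-IP4. Indeed, HCT116 cells without IP6K1 and IP6K2 lose much of this peak but keep some. Another IP5 isomer is the likeliest explanation, though it is unproven.

So my essential extra sample is the double knockout. Either single knockout still makes IP7 and won't do. I'll check that IP7 and IP8 are undetectable and that IP6 and the major IP5 hold steady.

I also need radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 to set two resolved windows. The minor IP5 next door increases in the knockout, and pooling would set that gain against my loss.

After normalizing to lipid counts, I'll take 1 − (knockout/wild type) as the net IP6K-dependent share. Equating that with 5PP-IP4 assumes the same remnant in both lines, which I can't guarantee. Unless the knockout peak reaches baseline on my gradient, I'll report an IP6K-dependent difference and an unidentified remainder.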